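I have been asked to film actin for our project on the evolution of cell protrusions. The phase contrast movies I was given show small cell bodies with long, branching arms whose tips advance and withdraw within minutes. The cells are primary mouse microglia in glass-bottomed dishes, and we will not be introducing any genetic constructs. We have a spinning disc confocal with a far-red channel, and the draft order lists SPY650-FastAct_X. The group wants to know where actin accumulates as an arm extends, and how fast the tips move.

My instinct is to approve a probe designed for rapidly turning over actin. Is there any reason that advantage would fail to carry over?

It does fail in the Asgard archaeon Lokiarchaeum, which also has long, moving protrusions. There, FastAct_X and SiR-actin barely stain, possibly because the actin is so divergent, and the original FastAct is the one to buy. But these are mouse cells. They have ordinary mammalian actin, the kind these probes were developed for, and the archaeal ranking has no bearing on them. FastAct_X stays on the order, and I will proceed as usual.

1. I will prepare the stock and dilute it into the normal medium, following the manufacturer's concentration and incubation time for mammalian cells.
2. I will try a short dilution series and keep the lowest concentration that shows the tips clearly. One dish will receive solvent alone to show the background fluorescence.
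3. I will keep the cells at 37 °C with their usual carbon dioxide supply and excite at 640 nm, using low power and short exposures. A frame every few seconds is a reasonable start, and I can shorten the interval if tips are hard to follow.
4. I will film stained and solvent-only cells in transmitted light to check that their shape and movement are similar. That is routine with any actin-binding dye. If they differ, I will reduce the dose or the illumination.
5. I will align each movie on the cell body, draw kymographs along the arms, and calculate speed as length change divided by elapsed time. Background-subtracted fluorescence along the same lines will show where labelled actin accumulates during extension.

I will summarise the measurements by cell and repeat them with independent preparations. The order can go out today as drafted.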